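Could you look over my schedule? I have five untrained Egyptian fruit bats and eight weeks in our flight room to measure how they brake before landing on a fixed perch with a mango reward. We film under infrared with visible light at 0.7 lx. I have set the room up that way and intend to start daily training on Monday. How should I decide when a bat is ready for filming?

Change Monday's lighting to about 28 lx. These bats can land on a familiar perch in near darkness, yet may fail to learn its location there, so your schedule could use up weeks without producing a trained animal. The likely reason is that they map the room visually first.

Bolt the perch where it will be filmed and mark the spot. Let the bats discover the mango during free flight, with unreachable mango elsewhere to control for smell. Next, release them from varied places, resting them three minutes after landings.

When a bat scores 80% on two consecutive days, take it down to 0.7 lx with everything else unchanged. It is ready for filming once it meets that mark again. Count landings after circling as successes, and note direct ones separately.

Leave slack in your eight weeks. Support for this sequence is limited to a few bats, and those dimmed immediately after qualifying may adjust slowly. If daily scores plateau, further lit practice is a sensible, though untested, response.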